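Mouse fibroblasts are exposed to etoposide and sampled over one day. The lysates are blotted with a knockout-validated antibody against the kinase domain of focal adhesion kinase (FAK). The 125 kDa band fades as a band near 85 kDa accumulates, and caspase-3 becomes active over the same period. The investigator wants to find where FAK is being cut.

A shorter band arises when a cell either cuts an existing protein or synthesizes a smaller one carrying the same epitope. For FAK, the second route matters because DNA damage can activate an internal promoter that produces FAK-related non-kinase (FRNK). When FRNK rises while FAK is separately lost, a C-terminal blot resembles cleavage. A 40 kDa C-terminal band therefore needs testing in cells that lack FAK but can still make FRNK.

That reasoning depends on the antibody recognizing FRNK, which corresponds only to FAK from methionine 693 onward. This antibody binds the kinase domain, which FRNK lacks, and the band is about twice FRNK's size. FRNK cannot account for it, so proteolysis is the appropriate working interpretation.

Proceed with ordinary site mapping. Add QVD-OPh with the etoposide, verify caspase inhibition and check that the fragment disappears. If it does, use the fragment's size to shortlist caspase motifs, and change each candidate aspartate to alanine. Express the mutants and a wild-type control in FAK-null cells, then look for the substitution that prevents the fragment from forming.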